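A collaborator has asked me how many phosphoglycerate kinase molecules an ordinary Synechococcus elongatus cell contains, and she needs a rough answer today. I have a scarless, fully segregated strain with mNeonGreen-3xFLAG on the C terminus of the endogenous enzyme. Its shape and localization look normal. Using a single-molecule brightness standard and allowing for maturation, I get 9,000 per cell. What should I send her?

Send her about 18,000, marked as provisional. This tag tends to leave S. elongatus with only around half the usual amount of a protein, even after scarless editing. Your calibration counts what remains, so it cannot reveal the loss. Divide by the tagged-to-wild-type ratio, assumed here to be 0.5: 9,000 / 0.5 = 18,000. Tell her that the evidence for this factor is slim and that some proteins may lose nothing. If she needs better, measure the ratio by mass spectrometry of native peptides in matched tagged and wild-type lysates.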